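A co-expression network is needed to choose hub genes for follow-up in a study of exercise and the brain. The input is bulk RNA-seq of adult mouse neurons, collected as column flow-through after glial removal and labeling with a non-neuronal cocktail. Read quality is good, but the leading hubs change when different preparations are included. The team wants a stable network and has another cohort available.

A flow-through contains every cell that escaped labeling. It may be over 90% neurons, but fluctuating endothelial or oligodendrocyte carryover can create false hubs. Inspect Pecam1, Cldn5 and Olig2 against Map2 in each sample. For the next cohort, combine about 10 µL of CD31 MicroBeads with the anti-biotin beads if endothelium appears, or try anti-O4 depletion first if oligodendrocytes do. Outcomes differ across laboratories, so confirm the improvement in a pilot. Measure recovery as well, and switch every sample to low-input libraries if RNA falls below about 100 ng.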